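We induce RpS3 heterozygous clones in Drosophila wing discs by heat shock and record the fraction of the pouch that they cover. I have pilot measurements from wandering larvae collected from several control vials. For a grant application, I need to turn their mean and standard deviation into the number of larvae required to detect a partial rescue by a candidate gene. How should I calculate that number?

The number depends on the variance, so first work out where the variance comes from.

1. Each disc gives a coverage, which is loser area divided by pouch area. Minute cells cover substantially less of the pouch in males than in females, and the distributions can barely overlap. The gap persists with autosomal FLP and is absent in neutral clones, so X-linked FLP dosage is an unlikely explanation.

2. Let p be the male fraction, and M and F the male and female means. An unsexed pilot has the mean pM + (1 − p)F.

3. With within-sex variances Vm and Vf, its variance is pVm + (1 − p)Vf + p(1 − p)(F − M)². The last term comes entirely from mixing sexes. In an even mixture, it equals a quarter of the squared gap and can dominate the total.

4. For 80% power at a two-sided 5% level, you need roughly n = 16V/d² larvae per group, scoring one disc each. Here V is the variance and d is the smallest coverage change of interest. Pooling inflates V and therefore n. Extra larvae also cannot fix a systematic excess of females in one group, which would mimic rescue.

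5. Repeat the pilot with larvae sexed before dissection. Choose one sex, estimate V within heat-shock batches, and put that value into the formula. Budget for same-sex controls in every batch, because coverage also shifts between batches.

6. Budget separately for measuring death. Image the full depth, since dying cells tend to lie basally, and score the apoptotic fraction of losers within 8 µm of winners and in clone centres. Border death shows no detectable sex difference, so coverage cannot stand in for it.

The evidence for the gap comes from one laboratory. Include both sexes from the same vial in your new pilot to measure it under your conditions.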